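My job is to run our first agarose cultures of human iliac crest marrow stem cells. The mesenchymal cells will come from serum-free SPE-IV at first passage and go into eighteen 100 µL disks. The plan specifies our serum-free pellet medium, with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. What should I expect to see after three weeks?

All my confidence in this recipe comes from cells pressed against each other. Being attached is itself a survival signal for many cells, and can conceal what a medium lacks. In my disks they will have few neighbours and nothing to hold. I may get far fewer cartilage cells than the pellets suggest, and be tempted to blame the donor.

Whether or not that mechanism is right, ITS medium alone can let serum-free-expanded marrow cells die in agarose by day 10. I can't put a number on the loss, and a chondrocyte control would survive regardless. Adding 5% SPE-IV throughout induction preserves viability and leaves differentiation possible, so I'll supplement fifteen disks. At day 10 I'll stain three of them, intact, for live and dead cells beside the three unsupplemented ones, and carry the rest to day 21.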